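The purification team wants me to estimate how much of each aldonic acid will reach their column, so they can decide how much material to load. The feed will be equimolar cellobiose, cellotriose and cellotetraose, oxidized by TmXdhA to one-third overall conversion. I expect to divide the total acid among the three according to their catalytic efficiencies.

Nearly equal efficiencies would give me nearly equal shares, and the wrong loading. With all three present, TmXdhA oxidizes cellotetraose ahead of the others, so its acid will be overrepresented this early. Even separate progress curves conceal that preference. I should run the real feed in triplicate under the batch conditions and track all three sugars and all three acids with calibrated chromatography. The team will get a loading estimate built on the composition measured at one-third conversion.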